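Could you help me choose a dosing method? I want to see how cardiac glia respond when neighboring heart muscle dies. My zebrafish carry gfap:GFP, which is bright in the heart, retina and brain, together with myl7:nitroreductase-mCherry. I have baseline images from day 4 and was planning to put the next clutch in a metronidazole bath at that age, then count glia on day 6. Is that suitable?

Yes, use the bath. Immersion becomes a problem when nitroreductase is expressed in both the heart and the nervous system, because both populations die and the cardiac phenotype becomes ambiguous. Caudal vein injection can supply selectivity in that situation. Your enzyme, however, is driven by myl7 and confined to heart muscle. The neural cells carry only GFP, which does not sensitize them to metronidazole.

Sort larvae for both reporters and use your line's established exposure. If you have none, pilot 5 to 10 mM for about 24 hours with conventional nitroreductase. Prepare the solution fresh and shield it from light. Include transgenic siblings in vehicle, along with drug-treated siblings lacking nitroreductase to reveal any effect of the compound itself.

Wash out the drug and image on day 6 with identical settings across groups. After subtracting background, calculate cardiac mCherry loss as 1 − treated mean / vehicle mean. Once muscle depletion is confirmed, compare the glial counts. Injecting would add handling without removing a confound.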